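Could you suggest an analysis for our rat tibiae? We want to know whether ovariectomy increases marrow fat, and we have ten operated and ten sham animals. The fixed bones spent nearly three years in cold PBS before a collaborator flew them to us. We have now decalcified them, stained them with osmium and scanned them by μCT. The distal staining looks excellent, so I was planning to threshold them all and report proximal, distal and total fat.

Check the cortex first. Stored, flown tibiae can rupture proximally and lose marrow, lowering proximal and total fat enough to hide your effect. Distal fat is spared, so excellent staining there cannot validate a bone.

Before contouring, inspect cross-sections blind to surgery, marking bones with split walls and missing or escaping marrow as ruptured. Compare ruptured with intact bones by region within each group, and base proximal and total results on intact bones. The evidence is limited and comes from mice, so that comparison also checks whether rats behave similarly.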